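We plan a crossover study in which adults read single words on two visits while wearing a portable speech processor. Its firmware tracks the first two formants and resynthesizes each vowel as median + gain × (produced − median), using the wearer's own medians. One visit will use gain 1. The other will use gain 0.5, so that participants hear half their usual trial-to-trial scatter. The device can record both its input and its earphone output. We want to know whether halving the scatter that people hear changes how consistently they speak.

The attenuation dose will be determined from recorded audio, and the proposed gain of 0.5 is provisional. In a custom Audapter mode using the same rule, gain 0 leaves about half the mid-vowel deviation, probably because tracking and filtering errors are large beside the small deviations being removed. That mode magnifies accurately on average at gain 2.5, so a magnification test cannot certify attenuation. Our processor may do better or worse, and it will be calibrated as follows.

1. We will collect unaltered baseline words and find each speaker's median F1 and F2 for each vowel.

2. We will pilot gain 0 and a gain 1 control, recording microphone and earphone signals together.

3. Both signals will be tracked offline over 40–60% of each vowel. Any analysis of correction within the vowel will also use feedback measured over 5–30%.

4. Each formant will be converted to cents, c = 1200 × log2(F / median), and each trial to a distance, D = sqrt(c1² + c2²).

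5. For each speaker and gain, we will calculate R = mean heard D / mean produced D. The control should give a value near 1.

6. If average R at gain 0 is already about 0.5, we will first try a gain near 0 for the study. If it is clearly below 0.5, we will raise the gain. In either case, we will confirm R at the final setting.

7. Speakers with R of 1 or more under attenuation will be excluded, since their feedback shows no reduction. This rule is fixed before enrollment.

We will compare produced variability between visits and report R beside the gain. A null result will mean only that the measured reduction had no detectable effect. Enrollment will open once we have a setting whose recorded output gives an average R near 0.5.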